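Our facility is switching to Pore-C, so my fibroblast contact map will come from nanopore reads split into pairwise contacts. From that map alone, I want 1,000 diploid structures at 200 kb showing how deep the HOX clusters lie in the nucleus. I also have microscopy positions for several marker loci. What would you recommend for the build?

Try keeping interchromosomal contacts down to a probability of about 0.002. With simulated fibroblast Hi-C, these sparse contacts together supply restraints that radial positioning requires, and trimming even at 0.008 misplaces loci. Real Pore-C data may behave differently, so check the choice directly.

Adjust the between-chromosome limit on its own, admitting progressively rarer contacts and converging after each addition. Produce two models differing only in their endpoint, 0.008 or 0.002, and fit neither to your microscopy. Measure HOX depth in the one that places your markers more accurately.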